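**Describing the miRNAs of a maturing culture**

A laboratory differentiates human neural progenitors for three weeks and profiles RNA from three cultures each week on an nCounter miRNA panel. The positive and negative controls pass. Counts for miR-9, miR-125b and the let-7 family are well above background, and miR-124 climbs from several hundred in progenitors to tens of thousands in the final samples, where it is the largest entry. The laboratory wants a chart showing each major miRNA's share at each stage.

Calculate the shares directly from the panel. Normalize each lane to its positive controls, use the negative controls to set aside background readings, and divide each remaining miRNA count by the sum of those counts in that sample. Plot the weekly means with the individual cultures, and label the axis as a percentage of panel miRNA counts.

This calculation misleads when an abundant species goes undetected, because omitting a share f inflates all the others by 1/(1 − f). Limited evidence indicates that the human v1 kit can miss miR-124 in induced neurons, so it is worth reading any neuronal count table against a list of expected miRNAs. An expected species sitting at background would call for qPCR and, if it proved abundant, a count estimated from its ratio to miRNAs measured well on both platforms.

Here, however, miR-124 rises with maturation and ends as the largest entry, and the other expected species are present. The panel is plainly detecting it. No reading needs replacing, and the chart can be drawn from the measured counts.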